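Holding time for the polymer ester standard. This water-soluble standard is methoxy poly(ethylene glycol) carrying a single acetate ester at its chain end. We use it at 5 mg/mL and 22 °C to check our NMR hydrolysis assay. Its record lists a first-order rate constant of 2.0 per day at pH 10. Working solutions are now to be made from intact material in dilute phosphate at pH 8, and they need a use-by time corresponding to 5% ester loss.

Ordinary hydroxide scaling is appropriate here. It fails for 2-(dimethylamino)ethyl acrylate polymers, probably because their esters sit among amino groups, and those polymers also slow down as carboxylates accumulate along the chain. This standard has one ester on an uncharged chain with no amines, so neither complication arises.

1. Reduce the rate tenfold per pH unit, because hydroxide attack dominates for a simple ester over this alkaline range. Two units lower gives k = 2.0/100 = 0.020 per day.
2. Convert the allowance with B = −ln(1 − 0.05) = 0.051, since the loss is first order.
3. Calculate B/k, which is about two and a half days. A single rate constant is enough, because cleavage of one chain does not alter the surroundings of the ester on another.
4. Label the solution for two days at 22 °C, rounding down to leave a margin.
5. Verify the pH when making it up, as you normally would, because an error of 0.3 units changes the rate twofold.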